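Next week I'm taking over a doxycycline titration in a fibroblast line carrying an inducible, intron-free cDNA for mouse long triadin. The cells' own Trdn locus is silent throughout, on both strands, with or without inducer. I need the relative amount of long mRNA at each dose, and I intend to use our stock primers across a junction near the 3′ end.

In mouse heart I'd distrust this pair, because a sense RNA starting beside the intronic antisense promoter shares the long isoform's 3′ exons. Here the native locus makes nothing, and the cDNA contains neither that promoter nor the extra first exon. The construct is my only source of triadin RNA.

Its DNA does contain the joined exons, so I'll do the usual DNase treatment and include controls without reverse transcriptase. With those in place, I'll run the titration using the stock primers.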